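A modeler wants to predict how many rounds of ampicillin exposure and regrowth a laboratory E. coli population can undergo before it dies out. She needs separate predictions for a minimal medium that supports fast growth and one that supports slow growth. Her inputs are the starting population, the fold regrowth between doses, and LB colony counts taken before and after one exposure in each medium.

With constant survival S and regrowth G, k rounds leave N₀(SG)ᵏ cells. Plates measure rS, where r is the fraction of survivors that form colonies, so predictions are multiplied by rᵏ. Wall damage can reduce r to a few percent in fast cultures while sparing slow ones, predicting extinction far too early.

Instead, dilute washed cells in replicate tenfold series in their own drug-free medium. Once turbidity stops appearing, consult a most probable number table and calculate S as after divided by before. Because r varies, check plates against liquid separately for each medium.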